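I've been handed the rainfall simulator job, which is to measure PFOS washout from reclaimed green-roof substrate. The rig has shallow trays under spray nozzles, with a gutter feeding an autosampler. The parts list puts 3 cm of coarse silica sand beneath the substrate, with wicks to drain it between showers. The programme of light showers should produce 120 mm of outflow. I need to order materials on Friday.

These trays work like unsaturated lysimeters. Everything I sample must cross drained sand, where air-water interfaces will hold PFOS however clean the silica is. Is 3 cm thin enough to ignore?

I need the breakthrough drainage, D = L(θ + KA), for thickness L. I'll get water content θ from the retention curve, spray rate and wick suction. Interfacial area is A = (ρg/γ)∫h dθ, integrating suction head from θ to saturation and using water's density, gravity and surface tension.

Provisionally, A = 43 cm⁻¹ and an interfacial partition coefficient K = 0.15 cm give 65 mm per centimetre. That makes 195 mm, more than my whole programme! I could wrongly report that the substrate barely leaches. Those inputs are shaky, but K from 0.03 to 0.6 cm gives about 40–780 mm, and I want under 12.

I'll order fine stainless mesh and perforated plates instead, and pack unsaturated. That support is unproven, so I'll run PFOS and bromide through it at the real shower rate, since a bucket flush could pass misleadingly. Afterwards I'll extract whatever lies beneath the substrate, pore water included, for the mass balance.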